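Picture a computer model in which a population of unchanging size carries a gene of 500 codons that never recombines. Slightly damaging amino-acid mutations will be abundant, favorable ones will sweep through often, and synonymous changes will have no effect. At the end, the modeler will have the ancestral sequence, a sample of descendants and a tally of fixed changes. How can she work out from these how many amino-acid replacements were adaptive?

Start with kS synonymous and kA amino-acid substitutions. If each synonymous substitution is accompanied by R nonadaptive replacements, the adaptive remainder is kA − kS × R. The McDonald–Kreitman method takes R from unfixed variants as PA/(PS + 1), with PA counting amino-acid variants and PS synonymous ones.

In simulated genes like this, sweeps drag damaging mutations to fixation. Counting only variants at 15–75% derived (non-ancestral) frequency leaves those passengers in the remainder, which overstates adaptation. So count every unfixed variant from 15% upward. The excess shrinks, though some can persist, especially when favorable mutations compete. Reserve 15–75% for models with few slightly damaging mutations.

A student asks, "What actually causes the improvement? Would you count differently if you had the reason wrong?"

The likeliest explanation is that very common variants capture the hitchhiking. Favorable variants among them might also pull the estimate down, so that two errors cancel. The reduction in bias holds in these simulations under either explanation, so use the wider window.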